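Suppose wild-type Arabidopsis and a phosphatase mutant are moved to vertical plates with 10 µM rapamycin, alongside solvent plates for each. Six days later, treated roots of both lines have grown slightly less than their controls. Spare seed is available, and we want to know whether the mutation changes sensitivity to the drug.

Declaring both lines barely sensitive could mistake brief inhibition for weak inhibition. Let controls grow c(d) on day d and treated roots grow R(d)c(d). Overall inhibition is then

Σ c(d)[1 − R(d)] / Σ c(d).

Rapamycin may stop acting within two days, possibly through precipitation. Later days, with R = 1, enlarge only the denominator, leaving about a third of the effect. We therefore need R(d) itself. Repeat with daily tip marks and calculate R(d) = mean treated increment / mean solvent increment, matching line and day. This also checks for fading, which is thinly documented. Compare lines over the same days, while R remains below 1.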